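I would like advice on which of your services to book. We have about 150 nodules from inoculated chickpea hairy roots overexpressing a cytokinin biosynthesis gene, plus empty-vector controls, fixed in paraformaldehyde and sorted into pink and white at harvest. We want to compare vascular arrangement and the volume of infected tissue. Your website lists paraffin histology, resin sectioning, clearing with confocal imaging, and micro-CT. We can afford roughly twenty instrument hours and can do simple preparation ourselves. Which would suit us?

Book clearing with confocal imaging. It shows vascular branching in three dimensions, lets you estimate infected volume in the same nodule, and involves preparation you can do yourselves.

Wash the nodules in PBS, halve any thicker than about 1 mm lengthwise, and clear in ClearSee for two to four weeks, changing it regularly. Basic fuchsin stains xylem and calcofluor white outlines cells, while a nucleic acid dye such as SYTO 13 can show infected cells. Large chickpea nodules may remain opaque centrally, in which case use serial vibratome slices of 200 to 300 µm.

Spend two hours on a pilot to check depth and staining. At 30 to 45 minutes each, the remainder covers roughly 24 to 36 nodules. Divide these among pink and white nodules of both constructs, using different roots and plants, since each hairy root is an independent transformation. Report infected volume as a fraction of nodule volume, and record each construct's pink-to-white ratio so you can weight the results.

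Check every imaged nodule for infected cells, including the pink ones. Chickpea given cytokinin can form pseudonodules with pink centres and peripheral vascular bundles but no rhizobia, and your overexpressing roots might do the same. Report uninfected structures separately so they do not distort either comparison.

If clearing fails, micro-CT with iodine staining is better for volumes in large, intact nodules, though fine vascular strands may not resolve. A few resin sections stained with toluidine blue would confirm that the tissue you measure is infected. Serial paraffin sections are the economical fallback, but shrinkage and reconstruction make volumes less reliable.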